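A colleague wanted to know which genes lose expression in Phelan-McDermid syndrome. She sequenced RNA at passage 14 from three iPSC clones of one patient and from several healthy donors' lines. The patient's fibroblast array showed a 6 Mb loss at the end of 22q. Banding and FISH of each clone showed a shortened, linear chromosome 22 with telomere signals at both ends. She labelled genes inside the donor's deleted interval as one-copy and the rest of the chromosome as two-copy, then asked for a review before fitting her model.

Most people would start by carrying the donor's breakpoints over to the clones, as she did, and here that is the right choice.

That habit fails when the deletion lies on a ring chromosome. Sister chromatid exchange can turn a ring into dicentric or interlocked structures that break or are lost during division. An iPSC line can then shed large segments even though the fibroblasts are stable and every metaphase still shows a ring. Such lines each need a SNP array on DNA from the same harvest as the RNA.

Her clones carry a linear chromosome capped at both ends. An exchange between its sister chromatids leaves them free to separate normally, so the deletion should keep its boundaries through reprogramming and culture. The analysis can proceed in the usual way.

1. Put the donor's breakpoints and the gene annotation on the same genome build.
2. Keep the one-copy label for genes wholly inside the deletion and the two-copy label for genes outside it, allowing for any other variants on the donor array.
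3. Set aside any gene that crosses the breakpoint or falls between the last normal probe and the first deleted one.
4. Confirm that the lines passed the identity and genomic quality checks applied to any iPSC culture.
5. Normalize the counts across the whole genome and compare patient with control lines, accounting for batch and for the three clones sharing a donor.
6. Report each deleted gene's fold change with its uncertainty. A gene whose expression follows dosage should sit near half the control level.

With only one patient, she should be cautious about attributing every difference to the deletion. Her labels are sound, however, and she does not need to remap the deletion in each harvest before fitting the model.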